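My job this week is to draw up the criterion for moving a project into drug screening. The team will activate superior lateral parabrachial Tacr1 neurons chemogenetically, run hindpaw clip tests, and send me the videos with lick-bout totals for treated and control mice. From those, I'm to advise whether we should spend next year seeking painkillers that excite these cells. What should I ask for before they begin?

A criterion of fewer bouts could commit us to drugs that heighten the response. Exciting these cells lowers bouts during the pinch, just as silencing does, while increasing shaking and leaving mice licking long after release. I'll request blinded shaking times alongside licking, during the clip and for about five minutes beyond it. More shaking wouldn't prove more pain, since the mice might be defending themselves differently. Still, I'll recommend screening only if licking falls with movement intact and no increase in shaking, escape, freezing or later licking.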